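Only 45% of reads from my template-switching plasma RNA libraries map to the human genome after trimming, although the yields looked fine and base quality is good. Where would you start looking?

I'd start with the length distribution and most abundant sequences of the unmapped reads. My first suspect is adapter dimers or very short inserts, since plasma contains so little RNA that these can supply much of an apparently good yield.

If the reads are mostly adapter, switching-oligo concatemers or under about 20 nt, reduce the oligo concentration and add a bead cleanup or gel selection, bearing in mind that you may lose microRNAs. A 5′-blocked switching oligo reduces concatemers in MMLV-based protocols.

If they look human with extra bases at the ends, remove the UMI, nontemplated bases and any added tail, then realign 100,000 reads in local mode. Check that 45% doesn't mean uniquely mapped reads, too. Plasma is rich in rRNA, tRNA and Y RNA fragments that multimap, so align to those references first. STAR's "too short" category means too little of the read aligned, which often reflects incomplete trimming.

If they're long, clean and still unmapped, run Kraken2 and BLAST a few dozen. Bacterial nucleic acid from enzymes and extraction columns is common at this input. Sequence an extraction blank and a no-template library to locate the source, then change that reagent or use more plasma.

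If the remainder is just background, the human reads may still be usable, provided duplication is reasonable and mapping rates are similar across your groups.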